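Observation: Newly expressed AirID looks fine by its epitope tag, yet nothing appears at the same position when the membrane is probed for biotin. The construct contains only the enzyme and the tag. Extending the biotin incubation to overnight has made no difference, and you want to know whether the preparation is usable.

Add a separate protein for the enzyme to label, and look for biotin at that protein's size. Use an AviTag substrate distinguishable from AirID on the gel, supply biotin and ATP, and run a control lacking enzyme. Labelling above the control confirms catalysis. To confirm proximity labelling as well, fuse AirID to a bait and test a known partner, with free enzyme and a non-binder as controls.

Your present membrane cannot answer the question. Unlike BioID and TurboID, working AirID does not detectably biotinylate itself, though its bait fusions may become labelled.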